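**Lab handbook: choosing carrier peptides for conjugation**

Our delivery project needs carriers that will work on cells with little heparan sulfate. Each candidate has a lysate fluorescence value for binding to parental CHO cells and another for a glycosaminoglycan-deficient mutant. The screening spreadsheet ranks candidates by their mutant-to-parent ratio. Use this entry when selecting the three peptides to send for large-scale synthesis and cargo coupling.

1. Before ranking, require anti-heparan sulfate flow histograms from the screening passage, showing a positive parent and a uniformly negative mutant. Producer cells can take over young mutant stocks within weeks, pushing every ratio towards one and making unsuitable carriers look good.

2. If histograms are missing, rescreen with parallel staining, because lysates cannot reveal a mixture.

3. If positive cells appear in the mutant, subclone at 0.5–1 cell per well and rescreen on negative and positive siblings. Reusing the old stock repeats the bias.

4. Order peptides only from verified rankings, since the others may reward heparan sulfate binders.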